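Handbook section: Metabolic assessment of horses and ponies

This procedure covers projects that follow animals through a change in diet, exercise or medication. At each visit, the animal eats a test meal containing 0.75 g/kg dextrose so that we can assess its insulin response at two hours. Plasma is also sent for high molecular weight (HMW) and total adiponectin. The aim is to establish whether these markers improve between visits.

1. Withhold hay and concentrates for at least three hours, and sample before any grain or lush grazing. Carbohydrate-rich feed may disturb the resting value.
2. Draw the HMW adiponectin sample immediately before offering the dextrose, together with baseline insulin and glucose. This step matters most. The test typically raises HMW adiponectin by roughly 20–50% within two hours, enough to conceal a low value or imitate an improvement.
3. Calculate any HMW-to-total ratio from that first sample. Total adiponectin appears stable during the test, so the ratio climbs after the meal.
4. Draw again at two hours for insulin and glucose. Use a second needle stick or a catheter, because one late sample cannot serve both purposes.
5. Repeat these conditions at every visit, and label tubes with their timing relative to feeding. Resting and post-test HMW values are not comparable.
6. If the first draw is missed, resample at rest on another day. The duration of the rise is unknown, and animals vary too much for a fixed correction.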